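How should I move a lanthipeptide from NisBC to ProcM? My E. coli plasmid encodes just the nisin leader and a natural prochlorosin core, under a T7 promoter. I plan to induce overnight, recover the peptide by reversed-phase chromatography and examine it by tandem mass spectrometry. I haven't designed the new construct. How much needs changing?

Best answer: Carrying a substrate over to a new enzyme calls for an inventory of anything attached to it, since extra bulk or charge can alter molecular contacts. Dyes, for instance, can change how peptides appear to mix in fibers, probably by disturbing their interactions. In lanthipeptide reporters, tags belong to the substrate, and a FLAG tag that NisBC accepts can prevent cyclization by ProcM.

That requires an attachment, however, and your gene encodes only leader and natural core. Make the ordinary exchange: keep the core, substitute a ProcM leader and coexpress ProcM. Look for a loss of 18 Da per dehydration, and confirm rings by fragmentation, because closing them leaves the mass unchanged.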